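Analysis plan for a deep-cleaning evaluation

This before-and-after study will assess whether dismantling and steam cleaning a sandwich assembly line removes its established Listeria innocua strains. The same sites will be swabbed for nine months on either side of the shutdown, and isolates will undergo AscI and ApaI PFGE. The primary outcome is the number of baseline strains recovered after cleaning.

A quick comparison of complete two-enzyme profiles could declare success while the main resident survives, because whole L. innocua clones can be untypeable with ApaI and would be absent from both periods.

We will therefore match all acceptable AscI patterns across the shutdown. Failed ApaI digests will get one repeat from a fresh plug. Renewed failure, with a working ApaI control and successful AscI digestion of that plug, will enter the pulsotype as "ApaI non-typeable". These types will count towards the outcome, labelled as single-enzyme matches that could reflect survival or reintroduction.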